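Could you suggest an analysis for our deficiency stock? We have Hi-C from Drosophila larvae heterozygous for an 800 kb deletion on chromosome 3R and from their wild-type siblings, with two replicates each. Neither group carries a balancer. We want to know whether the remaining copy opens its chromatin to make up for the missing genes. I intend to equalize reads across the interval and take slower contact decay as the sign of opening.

Slower decay could appear without any change in chromatin state, because the remaining copy has lost its pairing partner. That does more than remove inter-homolog reads. In simulations, a lone fibre refolds and makes relatively more distant contacts, probably through greater flexibility. This comes from one whole-chromosome model and is untested for short intervals with paired flanks, so model your own geometry.

1. Equalize cis coverage and balance the maps. Fit log median contact against log separation, starting with 50–375 kb, in both genotypes and in similarly sized two-copy intervals.
2. Build self-avoiding, semiflexible homologs from 10 kb beads labelled with wild-type states. Tether about 100% of active, 75% of Polycomb and 50% of other beads.
3. Delete the interval from one homolog, keep the flanks tethered and the labels fixed, and rerun the dynamics. This refolding is the essential control.
4. Count contacts within 160 nm over a few hundred trajectories, and compare simulated and measured slope shifts by state.

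Flattening shared by inactive chromatin fits lost pairing. Seek independent accessibility evidence before calling it opening.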